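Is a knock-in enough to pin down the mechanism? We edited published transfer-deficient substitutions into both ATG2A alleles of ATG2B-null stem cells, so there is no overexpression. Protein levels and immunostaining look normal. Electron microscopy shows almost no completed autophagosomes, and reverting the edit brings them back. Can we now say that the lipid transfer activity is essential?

Check that the mutant still tethers membranes before saying so. Reversion implicates the residues, but they might support both tethering and transfer, and normal staining cannot show capture of a second membrane. Such double defects have been reported, though only briefly and in vitro. Compare purified mutant and wild type for fluorescent liposome binding to membrane-coated beads, across subsaturating concentrations and without protein. If tethering survives while transfer fails under matching conditions, your claim is supported. Otherwise, write "consistent with a transfer requirement, although defective tethering cannot be excluded".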